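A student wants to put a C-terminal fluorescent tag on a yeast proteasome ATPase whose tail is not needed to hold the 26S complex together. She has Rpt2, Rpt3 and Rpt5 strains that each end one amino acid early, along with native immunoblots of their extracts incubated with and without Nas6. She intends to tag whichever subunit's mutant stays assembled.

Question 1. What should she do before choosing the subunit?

She should delete all three HbYX residues from any apparently dispensable tail, then retest with Nas6 in ATP, looking for fewer doubly capped proteasomes and more free regulatory particle.

Question 2. How could her existing strains misdirect the tag?

They could make Rpt2 look safe. A one-residue truncation sensitizes Rpt3 and Rpt5, whereas Rpt2's smaller contribution appears only after complete motif removal. That distinction rests on qualitative evidence, so she should compare both Rpt2 alleles directly.

Question 3. Will the larger deletions leave anything to measure?

Yes. Each is viable and provides sufficient 26S.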